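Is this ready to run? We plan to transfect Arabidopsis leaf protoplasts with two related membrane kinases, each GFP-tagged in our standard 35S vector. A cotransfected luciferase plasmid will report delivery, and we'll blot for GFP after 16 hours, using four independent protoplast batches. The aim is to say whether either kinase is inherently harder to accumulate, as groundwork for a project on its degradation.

Uneven DNA uptake would be the usual objection, and your luciferase control already addresses it. However, every replicate tests two distinct candidates under the same inherited condition. Where their requirements differ, that consistently rewards the one the condition happens to favour. Cell reprogramming offers an example: a medium used to turn fibroblasts into dopamine neurons yields few from glial progenitors, which do well in a simpler one, possibly because they need less chemical help.

Your standard vector corresponds to that medium, and the kinase sequences to the starting cells. A kinase held back by the construct would look naturally scarce, and your degradation project could begin from a false premise. In mammalian cells, changing backbone can erase a large difference between related proteins. Support for this is limited, and the role of the 5′ untranslated region is unproven, so in protoplasts treat it as a possibility to exclude.

Make one addition before running, since an identical vector need not have an identical effect. Clone both kinases into a second plant vector with a different 5′ untranslated region, retaining the GFP fusions and start-codon contexts. Test the four constructs in each batch, with two plasmid preparations apiece, and dilute lysates to verify that strong and faint bands are measurable. If the ratio between kinases approaches one in either vector, drop the claim of inherent scarcity. If the gap appears in both, mRNA and turnover experiments become worthwhile.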